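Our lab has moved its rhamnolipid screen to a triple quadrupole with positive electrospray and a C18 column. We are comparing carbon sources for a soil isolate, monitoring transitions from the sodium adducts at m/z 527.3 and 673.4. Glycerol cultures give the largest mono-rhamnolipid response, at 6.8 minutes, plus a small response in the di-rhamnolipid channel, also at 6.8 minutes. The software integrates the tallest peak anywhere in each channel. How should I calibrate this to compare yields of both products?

First establish that the second channel is measuring a second product. Transitions select ions after they have formed, and mono-rhamnolipids can apparently acquire an extra rhamnose inside the electrospray source. The resulting ion can pass both mass filters, making your best mono-rhamnolipid culture look like a di-rhamnolipid producer.

1. Inject Rha-C10-C10 and Rha-Rha-C10-C10 standards individually, recording both channels. Expect the di-rhamnolipid earlier, and adjust the gradient if they overlap.
2. Include pure mono-rhamnolipid at a level similar to the glycerol samples. A heavier-channel response exactly beneath it shows that the measurement itself can create the signal. Sugar addition has little documentation across instruments, so test your own.
3. Overlay the sample channels. A shared apex and shape count as one compound. Identify it by retention against the standards, since real di-rhamnolipid can also lose sugar and appear in the lighter channel.
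4. Restrict each integration window to its standard's retention time, and build the calibration curves from those peaks.

If 6.8 minutes matches the mono-rhamnolipid and no separate di-rhamnolipid peak appears, flag the small response as a probable source artifact. Report di-rhamnolipid as undetected under these growth conditions.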